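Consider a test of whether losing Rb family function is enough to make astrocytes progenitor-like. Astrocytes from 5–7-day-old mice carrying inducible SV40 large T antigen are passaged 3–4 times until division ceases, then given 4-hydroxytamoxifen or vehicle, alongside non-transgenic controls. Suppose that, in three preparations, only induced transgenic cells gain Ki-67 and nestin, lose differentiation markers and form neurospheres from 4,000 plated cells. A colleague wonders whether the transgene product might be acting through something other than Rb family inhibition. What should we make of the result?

The interpretation depends on what separates the induced transgenic cells from their controls. Vehicle-treated cells account for the transgene insertion, leaky expression and progenitors surviving from the neonatal tissue. Non-transgenic cells given 4-hydroxytamoxifen account for the drug. The remaining difference is expression of large T antigen, with all of its activities, and none of those cancels in either comparison.

Large T binds Rb, p107 and p130 through its LXCXE motif, but a separate C-terminal region binds and inactivates p53, and the protein also engages p300/CBP. Nothing described indicates a truncated form. The p53 effect is likely to be substantial here. Rb family inhibition releases E2F, which ordinarily provokes p53-dependent arrest or apoptosis, and large T removes that response. In addition, p53 restrains neural progenitor self-renewal and astrocyte dedifferentiation, and it contributes to the arrest of passaged mouse cells. Its loss could therefore promote, or be required for, the very changes observed. Ki-67, nestin, marker loss and sphere formation would look the same whether Rb family inhibition acted alone or needed that help.

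The colleague's concern is well founded. The result shows that large T induces a proliferative, progenitor-like phenotype in these cultures, but it does not establish that losing Rb family function is sufficient. That requires repeating the experiment with T121, the N-terminal fragment that inhibits the Rb family but lacks the p53-binding region, or more cleanly with combined deletion of Rb, p107 and p130, while confirming that p53 still responds to DNA damage. If the phenotype persists, sufficiency is supported, whereas if it appears only when p53 is also disabled, both losses are needed. An LXCXE mutant of large T is a useful companion, but its failure would show only that Rb family binding is necessary.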